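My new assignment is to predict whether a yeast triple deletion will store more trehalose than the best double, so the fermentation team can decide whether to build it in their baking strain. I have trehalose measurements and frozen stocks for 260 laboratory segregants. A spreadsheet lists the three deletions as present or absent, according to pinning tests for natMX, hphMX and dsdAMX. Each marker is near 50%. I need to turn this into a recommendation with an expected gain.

Each spreadsheet entry began as someone's judgment that a spot had grown. For the antibiotics, that usually tracks the cassette well. For dsdAMX, growth also reflects nitrogen source and D-serine uptake, and the calls can be considerably less dependable. Some of my supposed triples could therefore be doubles, and the reverse, with the totals still near 50%. Parental spots would not settle it either.

That bears directly on the recommendation. Randomly swapping one label in ten would hide about 20% of this deletion's contribution, while mistakes linked to fitness could suggest an interaction that does not exist.

So I will start at the freezer and PCR-type that locus in all 260 stocks. One outside primer, one in dsdAMX and one in the intact gene will distinguish the alleles by size, with parents and a blank alongside. I will redo failures, settle conflicts from single colonies, and omit unresolved calls. About 30 assorted strains will do for checking the antibiotic loci. There is too little evidence to assume an error rate, so I will calculate ours, then forecast the gain from the corrected classes.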